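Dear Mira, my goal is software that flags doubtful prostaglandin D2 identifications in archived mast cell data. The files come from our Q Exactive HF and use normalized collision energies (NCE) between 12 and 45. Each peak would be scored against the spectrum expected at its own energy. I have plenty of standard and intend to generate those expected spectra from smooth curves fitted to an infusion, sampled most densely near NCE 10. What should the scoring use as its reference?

Score against measured spectra wherever the standard's ion proportions stay level, and against fitted spectra only at higher energies. On your instrument, lipid mediators often give practically one spectrum from NCE 10 to about 18. Dense sampling there adds little, and a curve that slopes through a level region could make your software reject good peaks.

Since you have plenty of standard, record every integer NCE from 10 to 60, with about 16 scans each. Plot the proportions, find where they start moving, and have the software switch references there.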